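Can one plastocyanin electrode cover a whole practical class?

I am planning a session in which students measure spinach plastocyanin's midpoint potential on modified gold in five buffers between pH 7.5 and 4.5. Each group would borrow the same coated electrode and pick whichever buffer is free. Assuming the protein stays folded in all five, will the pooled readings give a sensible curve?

Those readings come from molecules exchanging electrons with the surface, so they depend on productive contact as well as folding. Acid can remove the signal from a protein that tolerates it in solution. AcoP, another copper protein, is folded at pH 2.8 but nearly silent on graphite by 3.5. It seems to stay silent back at 4.8, though that rests on anecdote. Your pairing may behave differently, so rehearse it.

Get a steady wave in your starting buffer, visit a test pH, return, and rescan over time. Compare with a second electrode transferred equally often at constant pH. Cover all five buffers, including the neutral ones, and finish with the most acidic. If an extra loss lingers, try a new film for each pH, lowering it gradually.

Are new films guaranteed to work? No. They remove the effects of earlier buffers, but may also fail at an unsuitable pH.

Assign only buffers that give stable waves, schedule the lowest pH last, and share one electrode only if its recovery matches the control.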